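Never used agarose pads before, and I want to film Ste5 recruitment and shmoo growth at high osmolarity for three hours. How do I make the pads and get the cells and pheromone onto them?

Make 2% agarose pads with the pheromone and osmolyte already in them, and image in a sealed glass-bottom dish.

1. Grow cells to OD600 0.3 to 0.5 in filter-sterilized synthetic complete medium, as YPD is too autofluorescent.
2. Melt low-melting agarose at 2% in the same medium containing your osmolyte, starting with 0.5 M KCl. Sorbitol is also common, but with high-dose pheromone it can kill many cells within your three hours. Survival on pads may differ from liquid, so check a spare pad with 0.01% methylene blue, which stains dead cells.
3. Cool to about 40 °C and mix in alpha factor, around 10 µM for BAR1 cells or 100 nM to 1 µM for bar1 deletions.
4. Pipette about 500 µL between two slides separated by 1 mm spacers. Let it set for 20 to 30 minutes, slide the top off and cut 1 cm squares. Make a control pad without added KCl too.
5. Gently concentrate the cells, spot 1 to 2 µL on a pad, and let the liquid absorb for a minute or so. Flip it, cells down, onto the No. 1.5 glass without sliding it.
6. Add damp tissue around the dish edge and seal with Parafilm, since drying causes drift and raises osmolarity. Prewarm the dish and stage to 30 °C.
7. Use a 60x or 100x oil objective with hardware autofocus, choosing sparse fields near the pad edge for oxygen. Take brightfield every 5 minutes and fluorescence every 5 to 10. Ste5 is dim and bleaches easily, so start with low power, 2 by 2 binning and few z planes.

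Expect cells to shrink immediately and shmoo later than the usual 60 to 90 minutes. If they drift, use less liquid. If even the control won't shmoo, check that the strain is MATa and try fresh pheromone.

Treatment starts when cells touch the pad, so you'll miss initial Ste5 recruitment, which takes seconds to minutes. To catch that, stick cells to glass coated with concanavalin A and add treatment medium while imaging. To separate recruitment from the acute shock, pre-adapt cells in the KCl medium for an hour.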